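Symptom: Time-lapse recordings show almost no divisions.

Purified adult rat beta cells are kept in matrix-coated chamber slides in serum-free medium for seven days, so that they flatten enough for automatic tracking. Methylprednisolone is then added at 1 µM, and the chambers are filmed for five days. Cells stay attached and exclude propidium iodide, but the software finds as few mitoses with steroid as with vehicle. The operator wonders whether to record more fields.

**Likely cause.** The week spent waiting for cells to flatten may have cost them their glucocorticoid response. It can disappear by day 6 while membranes remain intact. Filming more fields cannot recover it, and this recording does not show that the steroid is ineffective.

**Remedy.** Let the cells spread in the presence of the drug. Dose fresh chambers on day 1, and never later than day 3, then replace medium and steroid every three days through the end of filming. You can still record on days 7–12, since cells under constant treatment continue entering the cycle for roughly two weeks. Expect no induced divisions until about 88 hours after the first dose. Verify growth against starting counts and vehicle chambers around day 12.

**Confirmation.** Start chambers from one isolation on day 1 and day 7, matching exposure and filming durations and giving each a same-age vehicle control. Extra divisions only after the early start identify the fault. If both stay quiet, check concentration, glucose and mitosis detection.

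**Scope.** The cutoff is only loosely mapped. Compare start days before applying it to human cells, whole islets or other mitogens.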